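Have you considered that looking at a molecule might make a different one? A quinoline N-oxide bound in a protein crystal can have its oxygen shift from nitrogen to carbon, probably during X-ray exposure. The stock bottle is pure, but the structure contains an isomer that nobody added.

Plant biologists meet something comparable when they use PCR to measure splicing of bZIP60 RNA. Template with no spliced molecules can give a small spliced-size peak, probably through miscopying at a double hairpin. These cases have no chemistry in common, but in each the procedure contributes a species of its own.

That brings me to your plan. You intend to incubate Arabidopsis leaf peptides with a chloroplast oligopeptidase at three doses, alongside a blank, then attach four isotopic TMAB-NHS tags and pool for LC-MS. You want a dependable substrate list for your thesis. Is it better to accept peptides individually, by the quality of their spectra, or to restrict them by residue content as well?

Your readout also involves a treatment capable of changing what it reports on, and each new species is made at the cost of an original. Labeling is your X-ray beam or polymerase, and certain side chains are your fragile sites. A peptide partly converted in an enzyme channel would still give a beautiful spectrum, only weaker, and you would list it as a substrate.

I would therefore restrict by residue too. Impurities in these tags can iodinate tyrosine and histidine and cyanylate cysteine, to different degrees in each channel. Look for the products at +125.897, +251.793 and +24.995 Da, but leave out every peptide containing those residues, however clean its unmodified form appears. I can't say whether your reagents will do this to leaf peptides, so label identical untreated portions with all four tags. Readmit those peptides only if the channels agree and side products are negligible.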